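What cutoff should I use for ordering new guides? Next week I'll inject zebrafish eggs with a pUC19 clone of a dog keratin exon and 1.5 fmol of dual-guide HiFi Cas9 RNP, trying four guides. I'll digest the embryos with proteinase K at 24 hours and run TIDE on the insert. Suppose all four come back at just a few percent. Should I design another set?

Not on that reading. In zebrafish, digesting whole embryos gives low plasmid indel values even with active guides. This is bench know-how rather than a documented comparison, but you should change the prep before you inject. Raise the RNP to 3 fmol and purify nuclei first. Homogenize on ice, pellet, resuspend in cold buffer, underlay with 1 M sucrose in PBS, and spin at 5,000×g for 8 minutes at 4°C. Repeat the cushion, then digest the pellet. Hold the new order and rank your four guides from that DNA.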